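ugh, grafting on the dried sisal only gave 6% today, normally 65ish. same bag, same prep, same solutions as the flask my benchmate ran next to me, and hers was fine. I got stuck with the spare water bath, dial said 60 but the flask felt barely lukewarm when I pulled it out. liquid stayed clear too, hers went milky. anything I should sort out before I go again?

Sort out that water bath, because it almost certainly wasn't at 60 °C. A flask at that temperature is uncomfortable to hold, and barely lukewarm suggests 30–35 °C. The clear liquid fits too: with so little heat, the initiator made too few radicals to give either graft or the milky homopolymer your benchmate got. Her run clears the sisal and the solutions.

Use her bath if you can. Otherwise, give the spare half an hour to warm up and check it with a separate thermometer. If it reads low, check the water level and whether the overtemperature cutout has tripped or is set below 60. If it still won't hold temperature, label it faulty and use a water bath on a hotplate with a probe.

For the rerun, keep the bath water above the level of the reaction mixture and let the contents reach 60 °C before adding initiator. A thermometer in a second flask holding the same volume of water lets you follow that without letting air in. Start with fresh sisal, since today's already carries a little polymer, and keep the recipe the same.

You should see cloudiness at about the usual time. If it stays clear at a measured 60 °C, look for a nitrogen leak or a missed initiator addition.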